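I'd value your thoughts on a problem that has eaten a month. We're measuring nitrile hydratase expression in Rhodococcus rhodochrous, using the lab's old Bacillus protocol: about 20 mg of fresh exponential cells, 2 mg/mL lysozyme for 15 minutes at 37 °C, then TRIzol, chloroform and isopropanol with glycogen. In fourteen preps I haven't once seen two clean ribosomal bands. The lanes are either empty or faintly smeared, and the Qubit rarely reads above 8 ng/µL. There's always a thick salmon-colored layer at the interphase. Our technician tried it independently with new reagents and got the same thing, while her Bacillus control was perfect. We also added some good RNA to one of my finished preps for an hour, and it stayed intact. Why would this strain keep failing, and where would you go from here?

Your cells almost certainly aren't breaking open. Rhodococcus has a mycolic acid envelope that resists mild lysozyme and TRIzol, and that salmon layer is probably intact, pigmented cells. Your controls argue against bad reagents or RNase carryover.

1. Use much more lysozyme: 100 µL at 40 mg/mL per 10 mg of cells, for an hour at 37 °C. No detergent is needed.
2. Switch to a silica column kit and its lysis buffer. TRIzol tends to fail even after this digestion, possibly because debris traps RNA at the interphase.
3. Treat with DNase and run no-RT controls.

Split one culture and compare old and new methods. Micrograms of RNA and two bands would confirm it. Expression may shift during that hour, so check against cells stabilized at harvest.

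If it shifts or yields stay low, beat snap-frozen pellets in 1 mL TRIzol with about 0.3 mL of 0.1 mm zirconia beads (large steel ones can shear RNA) for three 45-second rounds at 6 m/s, icing between rounds. Spin out the debris before adding chloroform. Failing that, grind under liquid nitrogen before adding TRIzol.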